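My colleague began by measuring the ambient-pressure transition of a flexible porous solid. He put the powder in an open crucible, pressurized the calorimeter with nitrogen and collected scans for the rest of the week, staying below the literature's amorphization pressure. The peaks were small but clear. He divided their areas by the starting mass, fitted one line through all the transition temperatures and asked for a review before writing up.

The open crucible left the pores exposed to compressed nitrogen for days. An amorphization threshold applies to the medium in which it was measured, and a penetrating gas can cause lasting changes at far lower pressures within hours. The transition can move tens of kelvin, while much of the solid stops transforming, partly through conversion to a dense polymorph. His line may join two different materials, and his divisor may be largely dead mass.

His priority is to characterize what came out of the cell. He should run a wide ambient-pressure scan, looking for a weak peak in a new position, and collect quantitative diffraction above and below it. With each w expressed as a share of total mass, the active fraction is f = 1 − w(dense) − w(untransformed). The paper should give ΔS(total), which is what a calorimeter sees, and ΔS(active) = ΔS(total)/f. Any uncounted inactive material makes the second figure a lower bound.

He needs the same measurements on unused powder, along with its particle size, because large crystals may never have switched. He should then hold fresh portions under nitrogen for increasing periods until their ambient scans stop changing. This behavior is known from just one framework and gas, and trapped nitrogen is an inferred explanation, so that series is his real test.

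Next, he should refit dT/dp with only the pressurized points and show the post-exposure ambient value beside them. It stays out of the fit because gas probably escapes during venting. He can check the slope against the specific volume change divided by ΔS(active), and his isobaric heats against isothermal sweeps. Shrinking heats with little change in slope would suggest accumulating inactive material.

Finally, he should retest the powder before any reuse. If his goal was the empty framework, he needs to start again with fresh material in a non-penetrating fluid.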